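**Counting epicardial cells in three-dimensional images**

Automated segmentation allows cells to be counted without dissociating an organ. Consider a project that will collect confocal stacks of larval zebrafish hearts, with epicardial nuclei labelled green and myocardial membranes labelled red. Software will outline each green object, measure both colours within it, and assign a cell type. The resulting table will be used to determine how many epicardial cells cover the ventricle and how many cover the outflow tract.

The classification rule should be written only after someone has seen where two-colour objects lie. A rule requiring green and forbidding red looks sensible, but in these larvae some ventricular epicardial cells show weak myocardial membrane signal. Software that deletes them acts like a strict gate on a sorter. It undercounts the ventricle and probably exaggerates the outflow tract's share.

The origin of the signal is unresolved. Epicardial cells might express a little of the myocardial transgene, or labelled membrane from the underlying muscle might overlap them. In either case, deletion removes real epicardial cells.

The procedure has five steps.

1. Image non-fluorescent and single-colour hearts with the experimental settings, and use them to set thresholds for both channels.

2. Segment all green nuclei, separate any merged objects, and examine their red intensities without filtering on that channel.

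3. Mark the two-colour objects on the original stacks. Step through the optical sections to see whether each is a single nucleus on the heart's outer surface, and record its region. This inspection is the decisive step, and it must be done at the age being studied.

4. Where such objects are epicardial cells, let the epicardial class include them. Reserve the myocardial class for red-only structures.

5. Review the retained objects for wrongly included muscle, such as nuclei lying within the myocardial wall. If the same classes later guide cell isolation, also compare epicardial and sarcomeric transcripts with those of sorted cardiomyocytes, which reveals gross contamination only.

No standard correction factor can replace this work. The overlap is known from limited, qualitative observation at four days, so the affected fraction must be judged from the hearts in hand.

When epicardial nuclei lack red signal and two-colour objects are rare, use the strict rule. When ventricular epicardial nuclei show it, count them as epicardium.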